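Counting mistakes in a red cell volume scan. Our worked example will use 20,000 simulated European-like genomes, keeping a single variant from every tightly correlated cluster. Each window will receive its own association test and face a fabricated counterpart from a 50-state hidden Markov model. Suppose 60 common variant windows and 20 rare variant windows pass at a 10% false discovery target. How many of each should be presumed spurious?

The telling detail is the pairing of a 50-state generator with separate window tests. In simulated European-like sequences, that pairing exceeds the false discovery target in both frequency classes, even after thinning. The tempting answers, six and two, are therefore both optimistic.

The counterparts are called knockoffs, and their construction matters. Five sets of sequential regression knockoffs achieve the target under the same conditions. They are generated jointly by fitting each variant to nearby correlated variants and their existing knockoffs, then adding reshuffled residuals to the fitted values.

To obtain defensible counts, choose an ordinary 200 kb stretch of the thinned genotypes and generate a few hundred traits from known causal variants. Put each through the full analysis, enlarging the effects if selections hardly ever occur. Record the proportion of chosen windows with no causal variant, using zero when none is chosen, and average within each frequency class.

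When either average lies above 10% by more than simulation error, base the counts on the simulated rates, or rebuild the controls sequentially and repeat the calibration.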